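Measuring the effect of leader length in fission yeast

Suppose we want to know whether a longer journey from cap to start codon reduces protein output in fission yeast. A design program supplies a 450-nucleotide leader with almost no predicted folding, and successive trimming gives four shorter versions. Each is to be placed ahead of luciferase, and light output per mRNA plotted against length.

This series may vary more than length. Selecting against pairing can enrich short cytosine-rich motifs reported to repress initiation in budding yeast. Longer leaders carry more copies, so repression masquerades as a cost of distance. Trimming the cap end may also change ribosome recruitment.

Instead, fix the first 45 nucleotides and the start codon context, and add unpaired sequence between them. Exclude repressive motifs and upstream start codons throughout. Forbidding adjacent cytosines is an untested shortcut. Because fission yeast may respond to different motifs, redesign suspect segments at constant length before blaming distance.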